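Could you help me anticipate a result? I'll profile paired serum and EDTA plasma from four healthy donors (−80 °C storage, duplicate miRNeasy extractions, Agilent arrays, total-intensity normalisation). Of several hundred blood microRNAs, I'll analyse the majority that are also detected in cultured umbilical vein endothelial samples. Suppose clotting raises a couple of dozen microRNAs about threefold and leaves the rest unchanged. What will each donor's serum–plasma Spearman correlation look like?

Each donor's correlation should remain high, roughly 0.9 or above if your duplicate extractions agree well, and only slightly below the correlation between those duplicates.

Spearman correlation depends on how far microRNAs move in rank, and threefold is a modest step on an abundance scale spanning orders of magnitude. As a rough illustration, take 250 microRNAs spread evenly on a log scale over a thousandfold range. A threefold rise moves one up about 40 places. If 24 do that, and the others slip a few places to make room, the correlation is still about 0.98 before measurement noise. A narrower, hundredfold range would give about 0.96. Noise among weak signals may well cost you more than clotting does.

Total-intensity normalisation deserves a thought, because raising some abundant microRNAs will lower every other microRNA's share in serum. However, it divides all values on an array by the same number, so it cannot alter their ranks or the correlation. Restricting the analysis to those also detected in endothelial samples leaves most of the set, and the estimate above already assumes that all the affected microRNAs are retained.

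On a log–log plot, expect a tight main band with a couple of dozen points sitting about threefold above it on the serum axis. The high correlation will reflect a largely preserved profile, and the paired serum-to-plasma ratios will show you which microRNAs clotting has raised.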